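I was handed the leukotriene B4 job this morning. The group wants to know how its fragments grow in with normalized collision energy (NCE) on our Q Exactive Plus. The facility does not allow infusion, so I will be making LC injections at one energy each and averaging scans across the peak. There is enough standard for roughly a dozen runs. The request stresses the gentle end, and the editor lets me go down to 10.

My instinct is to run 10, 11, 12 and onward, but that could empty the vial on identical spectra. On the closely related HF, mediator curves are often flat until about 18. I should expect a plateau here too, though I cannot borrow that number unchecked.

So I will inject at 10, 18 and 20 first, comparing each ion's share of the scan total. If 10 and 18 match within scan scatter, nothing between them deserves an injection. A difference means I add lower energies, while three matching spectra send me higher. With an edge at 18, I will continue with 22, 24, 27, 32 and 40, and use spare runs just above the edge.

When fitting each ion, I will drop the point at 10, since smooth curves can handle a flat stretch badly. A four-parameter curve needs at least five distinct energies, and the plateau supplies just one. The group gets predictions above the edge only. Any fragment that already outweighs the precursor at 10 goes down as "crossover unresolved."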